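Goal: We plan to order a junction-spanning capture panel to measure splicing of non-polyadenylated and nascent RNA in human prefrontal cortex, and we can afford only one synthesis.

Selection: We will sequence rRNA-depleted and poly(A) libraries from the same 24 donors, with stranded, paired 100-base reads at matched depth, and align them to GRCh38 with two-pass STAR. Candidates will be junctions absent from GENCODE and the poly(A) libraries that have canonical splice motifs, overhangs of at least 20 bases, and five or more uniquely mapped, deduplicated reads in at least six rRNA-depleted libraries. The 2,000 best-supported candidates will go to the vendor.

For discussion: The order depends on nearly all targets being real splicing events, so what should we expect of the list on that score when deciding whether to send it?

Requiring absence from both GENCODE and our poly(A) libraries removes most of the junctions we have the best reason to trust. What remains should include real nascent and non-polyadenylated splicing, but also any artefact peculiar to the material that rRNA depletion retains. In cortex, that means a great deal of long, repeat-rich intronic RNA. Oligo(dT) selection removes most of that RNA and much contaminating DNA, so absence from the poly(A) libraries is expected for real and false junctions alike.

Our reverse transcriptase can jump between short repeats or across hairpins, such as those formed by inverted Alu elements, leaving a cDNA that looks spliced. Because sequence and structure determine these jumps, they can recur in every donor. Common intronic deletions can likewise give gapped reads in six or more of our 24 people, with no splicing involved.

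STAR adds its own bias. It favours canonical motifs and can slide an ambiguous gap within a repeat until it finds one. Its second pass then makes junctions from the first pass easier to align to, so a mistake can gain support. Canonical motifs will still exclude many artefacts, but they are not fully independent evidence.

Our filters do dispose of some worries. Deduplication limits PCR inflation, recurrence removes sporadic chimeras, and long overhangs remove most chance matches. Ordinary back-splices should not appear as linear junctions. Does a false junction need any gap in the molecule, though? Our introns hold many similar repeat copies close together. If an unspliced read from one carries a few edited or polymorphic bases, STAR may score it better by placing its two ends in different copies. Ordinary intronic RNA is enough, so flawless library preparation would not help. The similarity provides long overhangs, shared mismatches provide recurrence, and high expression provides support. Raising our thresholds could therefore leave the list just as contaminated.

We should expect a substantial risk of such phantom introns, although we cannot yet give their share, and should not send the list as it stands. First we should compare the windows around each pair of splice sites and count how often matching segments occur in the genome. Junctions with similar, multicopy flanks should go, along with any whose joined sequence maps contiguously, while those that simply touch a repeat can stay. With known deletions and short direct repeats flagged in the same pass, we can rerank the survivors and order those, even if fewer than 2,000 remain.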